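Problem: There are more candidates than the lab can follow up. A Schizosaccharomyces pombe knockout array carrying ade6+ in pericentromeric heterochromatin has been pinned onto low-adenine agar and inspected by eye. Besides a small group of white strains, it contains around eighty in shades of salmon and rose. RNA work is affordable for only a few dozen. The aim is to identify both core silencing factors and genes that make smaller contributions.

A list made by taking the palest strains first would spend much of the RNA budget on poor candidates and could omit real partial defects. Its white entries would be reasonable, since colour and growth perform similarly for severe defects. The weakness lies among the pinks, where known silencing genes may be only about a quarter as frequent as among strains with intermediate growth without adenine.

**Remedy:** Return to the whole array, including the red strains. Pin four replicates onto PMG lacking adenine but containing all other required supplements. Add wild-type, clr4Δ and sir2Δ controls, and prepare a plate with adenine to identify unhealthy mutants. Allow roughly five days at 32°C, reading the plates when the mild sir2Δ control has pulled away from wild type.

Assign colony sizes to class 1 (strong), 2 (intermediate), 3 (just above wild type) or 4 (wild type). Advance all of classes 1 and 2. Do not reject a grower for being red, and do not top up the list with pinks.

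**Cutoff check:** Calculate known silencing genes divided by total strains for every growth class and colour class. Move down the growth classes until known genes stop appearing, and confirm that the list captures mild mutants.

**Confirmation:** Test the deletions by PCR in candidates and in any expected genes that were missed, because library strains sometimes retain the gene. Use RT-qPCR to look for native centromeric RNA at twice the wild-type level or more. Where RNA is not raised, use a ura4+ reporter at the same position to tell adenine-specific artefacts from broader reporter effects.

**Cautions:** The evidence behind this advice is narrow. Compare the readouts afresh for another insertion site or automated colour scoring. Some pink non-growers may be genuine, and weak mutants, including those in SHREC, can escape detection. Essential genes and increased silencing require other approaches.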